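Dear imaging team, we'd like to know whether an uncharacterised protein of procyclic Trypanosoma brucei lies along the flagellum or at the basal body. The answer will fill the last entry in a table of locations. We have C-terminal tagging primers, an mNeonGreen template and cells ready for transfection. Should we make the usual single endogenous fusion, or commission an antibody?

Thanks for asking. With a fusion, you observe a modified protein in place of the original, and modification can loosen control over its behaviour. In trypanosomes, a C-terminal tag can make a late-arriving axonemal protein appear equally in old and new flagella, possibly because it replaces the 3′ untranslated region or disturbs interactions.

That effect causes an error when brightness is used to date a protein's arrival. The affected proteins still reach the axoneme, and your table records only location, for which endogenous tagging is well established. A shift in timing wouldn't change your entry.

Please make the single C-terminal line with the primers you have. Once it has come through selection, bring it with the parental cells, and we'll collect phase-contrast, DNA and mNeonGreen images.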